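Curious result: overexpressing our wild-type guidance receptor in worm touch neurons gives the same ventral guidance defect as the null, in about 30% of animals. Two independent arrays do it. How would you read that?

My best bet is that the receptor's dose matters, and too much disrupts its own pathway. Excess receptor could tie up a limiting partner in incomplete complexes, or signal all around the cell and blur the ventral bias. Either would resemble the null. Two arrays make an array-specific accident unlikely, but both are probably high copy.

The other candidates are transgene-induced silencing of the endogenous gene and a promoter effect, since many copies of a touch neuron promoter can soak up transcription factors.

I'd reinject at about 1, 5 and 25 ng/µl with constant total DNA, alongside a promoter-only control matching your original concentration. Score 50 to 100 animals from each of three lines, in wild-type and null backgrounds, using siblings without the array as controls. Rescue at low dose and defects at high dose would support dose sensitivity. Defects with the promoter alone call for another promoter, while defects specific to a frameshifted receptor construct suggest silencing. If arrays stay ambiguous, use a single-copy insertion.

Meanwhile, cross an existing array into the ligand mutant. Suppression suggests excess ligand-dependent signalling. Netrin and Slit guide AVM in parallel, so enhancement only when you remove the other cue suggests that the receptor is disabling its own pathway. If the array instead worsens the null for its own ligand, it may be taking a partner that the other pathway needs. Rescue by co-expressing a candidate partner, alongside a partner-only control, would support that. Record where the axons go, too, because similar percentages can hide different errors.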